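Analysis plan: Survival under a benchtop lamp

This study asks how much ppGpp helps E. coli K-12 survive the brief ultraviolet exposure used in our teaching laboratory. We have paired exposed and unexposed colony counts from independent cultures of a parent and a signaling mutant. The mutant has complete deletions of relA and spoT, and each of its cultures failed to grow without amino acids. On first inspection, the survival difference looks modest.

These counts arise from cells that withstand the exposure and form colonies, so the difference between strains reflects whatever protection the mutation actually removes. A modest difference can mislead when a binding-site allele spares base recognition, as the traditional RNA polymerase Site 1 allele does, because signaling may persist. Our mutant lacks both enzymes that make ppGpp. No ligand remains to occupy any pocket, so we will use the standard analysis without new alleles or binding measurements.

For each culture, we will correct counts for dilution and calculate y = log10(exposed titer/unexposed titer). The effect will be D = mean y(parent) − mean y(mutant), with a 95% Welch confidence interval and cultures as the replicates. We will report 10^D as the fold difference in survival. Exposures yielding no colonies will be reported as detection limits.

If D is small and its interval is narrow, we will conclude that ppGpp contributes little at this exposure. A wide interval will be called inconclusive. We will not extend either reading to other doses or agents.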